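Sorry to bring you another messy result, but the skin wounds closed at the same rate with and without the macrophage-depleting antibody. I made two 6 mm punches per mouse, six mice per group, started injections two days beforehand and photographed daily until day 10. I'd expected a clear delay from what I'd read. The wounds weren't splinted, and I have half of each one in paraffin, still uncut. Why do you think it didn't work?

My best bet is that contraction hid any effect. Unsplinted mouse wounds close largely by contracting, so photographs can look identical even when granulation tissue and re-epithelialisation are impaired. Scabs also obscure the true edge.

The next possibility, and nearly as likely, is that the wounds weren't depleted. Assuming you used anti-CSF1R, two days is a short lead-in, and it largely spares the Ly6C-high monocytes that flood a fresh wound. Many of the striking published delays came from genetic ablation, such as LysM-driven diphtheria toxin receptor mice, which hits recruited cells too. Finally, six mice per group will only reveal a large effect, as the two wounds must be averaged per animal.

Your paraffin blocks are the quickest way to tell, so cut those before using more mice. Take 5 micrometre sections from the bisected face and stain with H&E, Masson's trichrome, F4/80 and CD31. Score macrophages blind in both the wound bed and the surrounding skin, and measure granulation area, collagen and vessel density.

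If macrophages are plentiful everywhere, check the antibody and dosing. If they're missing only from surrounding skin, recruitment beat the treatment. If they're scarce in the wound and the granulation tissue is poor, you have a phenotype that the photographs missed. Scarce macrophages with normal histology could be a real negative, although day 10 can miss an early delay or an early depletion that has recovered.

For the repeat, I'd use sutured silicone splints under a transparent dressing, with single housing and analgesia as your protocol allows. Start antibody a week ahead and continue throughout, typically around 400 micrograms three times weekly for AFS98, alongside an isotype control. Confirm depletion in a small day 3 pilot, then use eight to ten mice per group, with epithelial gap and granulation area at day 5 to 7 as your main readouts. If wound macrophages persist, switch to clodronate liposomes or a diphtheria toxin model.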